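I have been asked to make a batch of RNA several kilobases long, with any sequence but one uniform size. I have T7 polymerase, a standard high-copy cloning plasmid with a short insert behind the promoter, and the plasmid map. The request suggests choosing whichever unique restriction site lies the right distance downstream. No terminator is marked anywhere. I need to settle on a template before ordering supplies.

With such a short insert, most of my RNA would come from the backbone, so I need to see what the polymerase would cross. A pUC-type replication origin can halt about half of the T7 polymerases passing through, even when a motif search finds nothing. Copying the same stretch by PCR would only copy the stop.

My first job is to follow the map in the direction of transcription and measure from the start to where the origin begins. That is my length allowance. If the RNA fits, I will place a cut or reverse primer before the origin. Otherwise I will insert at least the missing length ahead of it, or amplify an origin-free region from another source using a promoter-bearing primer. I must check that only one T7 promoter remains.

I cannot assume the same loss for every origin, orientation or buffer, or that replacement DNA is free of stops. A small DNase-treated sample on a denaturing gel will tell me. If redesign proves impossible, I will gel-purify the long product and budget for the loss.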